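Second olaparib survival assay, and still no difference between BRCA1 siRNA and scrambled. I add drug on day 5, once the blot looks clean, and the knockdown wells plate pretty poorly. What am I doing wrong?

My best bet is timing. siRNA knockdown usually peaks at 48 to 72 hours, so BRCA1 is probably returning just as olaparib, which needs rounds of replication, starts to act. Poor plating compounds this, because the cells that grow tend to be the least depleted.

- Reseed 24 to 48 hours after transfection and add olaparib once cells attach. Try 0.01 to 10 µM for 10 to 14 days in a clonogenic assay, refreshing every three days.
- Don't wait for a clean blot, since function can fall before a band disappears. That varies between systems and may not hold for BRCA1, so check on days 2 and 3 for loss of RAD51 foci, four to six hours after irradiation.
- Blot parallel wells at drug addition and three and six days later. This is the quickest test for recovery, and if BRCA1 returns early, transfect twice, 24 to 48 hours apart.
- Seed two to four times more knockdown cells, since BRCA1 loss itself reduces plating, and normalize each siRNA to its own DMSO control.

If the curves still overlap, go by the RAD51 result. Retained foci suggest enough BRCA1 remains for repair, so try another siRNA. If foci are lost, suspect the drug or too short an assay, and test fresh olaparib on a sensitive line.

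Should transient knockdown remain limiting, switch to inducible shRNA or an isogenic pair such as UWB1.289 and its BRCA1-restored derivative.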